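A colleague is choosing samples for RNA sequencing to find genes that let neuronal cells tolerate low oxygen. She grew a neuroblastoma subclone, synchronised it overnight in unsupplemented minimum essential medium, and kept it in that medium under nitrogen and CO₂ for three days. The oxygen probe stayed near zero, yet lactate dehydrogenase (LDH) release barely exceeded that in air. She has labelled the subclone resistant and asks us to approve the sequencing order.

The order should wait, because the medium could explain the resistance. Her cells had glucose but no serum. In that state, neuroblastoma cells can escape most hypoxic injury, apparently because protein synthesis slows and glycolysis covers the remaining ATP demand. She could end up sequencing a starvation response and calling it inherited tolerance.

This behaviour is known from a single line, and lowering serum worsens hypoxic death in some non-neuronal tumour lines. She should test her own cells as follows.

1. Grow the subclone and its parent without overnight starvation. Keep them subconfluent and near 5.5 mM glucose, since crowding or extra glucose might delay damage.
2. Make fresh growth medium with 10% fetal calf serum and the usual supplements, plus an otherwise identical batch without serum. A reduced percentage cannot be assumed to replace full serum.
3. Equilibrate the portions intended for hypoxia under 95% N₂/5% CO₂ for about 15 hours.
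4. Change the medium just before exposure, using 500 µL per well in 24-well plates. Run both media in hypoxia and normoxia for 24, 48 and 72 hours.
5. Give every condition its own cell-free blanks and Triton-lysed maximum wells, because serum contributes LDH and alters growth. Report 100 × (sample − blank)/(maximum − blank).
6. Add 5 µg/mL cycloheximide to extra hypoxic wells containing serum. Protection would support the idea that translation drives the injury.
7. Measure ATP per unit protein at about 12 hours, when it may already be depleted. Caspase-3 can remain inactive in injured cells, so it cannot establish tolerance.
8. Compare the two lines at a time when the parent shows clear but incomplete damage.

If the subclone stays intact in full serum while its parent is injured, sequencing is justified, although she should check whether it simply makes protein more slowly. If both are damaged equally, she should drop the label.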